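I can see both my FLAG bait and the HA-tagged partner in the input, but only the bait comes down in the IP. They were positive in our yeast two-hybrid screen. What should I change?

Try gentler lysis and faster washes first, because two-hybrid screens detect interactions too weak to survive a standard IP. Use 50 mM Tris, pH 7.5, 100 mM NaCl, 0.2% NP-40 and 10% glycerol with protease and phosphatase inhibitors. Bind fresh, concentrated lysate to anti-FLAG beads for two hours at 4 °C, then wash three times within five minutes.

In parallel, crosslink PBS-washed cells with 1 mM DSP for 30 minutes at room temperature and quench with 20 mM Tris before lysis. Elute with FLAG peptide and reduce before loading. Recovery only after crosslinking suggests a labile complex. Include cells expressing the HA partner alone, since both changes can increase background.

If both fail, a tag or the antibody may be blocking the interface. Try the reverse IP with anti-HA, then move the tags to match the yeast fusions. If your screen hit was a fragment, test that too, as the full-length protein may mask the site.

Next, check by immunofluorescence that the proteins share a compartment, and add any stimulus likely to bring them together. NanoBRET or proximity labeling is a good fallback for a transient interaction, but first retest the yeast prey against an empty vector and an unrelated bait to exclude a false positive.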